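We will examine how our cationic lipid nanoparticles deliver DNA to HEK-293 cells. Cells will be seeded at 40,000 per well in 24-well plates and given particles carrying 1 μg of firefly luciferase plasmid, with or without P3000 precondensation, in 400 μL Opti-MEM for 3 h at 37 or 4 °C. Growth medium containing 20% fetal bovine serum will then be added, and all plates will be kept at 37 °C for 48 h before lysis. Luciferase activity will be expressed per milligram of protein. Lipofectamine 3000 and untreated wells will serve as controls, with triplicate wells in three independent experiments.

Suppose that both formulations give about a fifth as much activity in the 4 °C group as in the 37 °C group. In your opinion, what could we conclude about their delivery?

Both formulations deliver DNA mainly by a temperature-dependent process, consistent with endocytosis, and precondensation does not detectably change that dependence.

Cold injury is an unlikely explanation for a fivefold drop. HEK-293 cells generally tolerate three hours at 4 °C, they have 48 hours to recover, and normalising to protein accounts for modest cell loss.

The remaining fifth does not demonstrate energy-independent entry, because the particles are not washed away and can enter after rewarming. Cooling also slows membrane fusion, so the result does not identify a particular route. Pathway inhibitors or knockdowns would be the next step if you want to assign one.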